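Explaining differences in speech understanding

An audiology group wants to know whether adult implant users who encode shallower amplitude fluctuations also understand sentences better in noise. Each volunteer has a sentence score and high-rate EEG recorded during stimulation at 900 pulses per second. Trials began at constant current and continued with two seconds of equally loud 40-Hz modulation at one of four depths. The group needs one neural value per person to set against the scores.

The comparison depends on which response supplies that value. The cortical change response at the switch usually vanishes below full depth, even where modulation is still encoded. Thresholds fitted to its growth would be inflated or missing, distorting any relationship with speech. Use the 40-Hz auditory steady-state response during the modulation, which requires phase-locking to the envelope.

Begin with the implant artifact, which shares that frequency and can itself test significant. Sampling must be fast enough for each pulse artifact to end before the next, and 262 kHz is suitable at this pulse rate. Take the mastoid opposite the implant, referenced to Cz. Before filtering, interpolate linearly from 100 µs before each pulse onset to 900 µs after.

Next, establish that the remaining signal is neural. Obtain about five minutes each of full-depth modulation at 34, 37, 40 and 43 Hz from every volunteer. Regress unwrapped phase lag in degrees on frequency, and divide the slope by 360 for latency in seconds. Neural activity gives 30–50 ms, while artifact gives almost zero. Phase should also agree across depths without sticking at 0° or 180°. List contaminated volunteers as unmeasurable.

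For each depth, take about 200 two-second segments containing whole modulation cycles, and drop the 5% with the largest peak-to-peak amplitudes. Calculate the remaining N complex Fourier coefficients at 40 Hz. With m and S as the mean and covariance of their real and imaginary parts, T² = N·mᵀS⁻¹m. Test F = (N−2)T²/[2(N−1)] on 2 and N−2 degrees of freedom at p < 0.05, and confirm that random halves agree.

Carry the shallowest significant depth into the speech comparison as an upper bound, with its noise, SD/√N. Flag failures at greater depths, and avoid extrapolating from amplitude, which grows little. Absence does not prove a lack of encoding, and these bounds have not been validated as perceptual thresholds.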